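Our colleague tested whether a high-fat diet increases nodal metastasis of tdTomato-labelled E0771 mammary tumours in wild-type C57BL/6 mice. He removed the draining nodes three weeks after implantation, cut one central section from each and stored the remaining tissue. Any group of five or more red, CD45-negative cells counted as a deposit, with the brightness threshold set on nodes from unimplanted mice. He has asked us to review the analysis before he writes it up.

Rescore the nodes after staining for CD21/35 and IgD, and leave out all reticular fluorescence that tracks CD21/35-bright networks in follicles. These networks are follicular dendritic cells, which store tdTomato shed by the tumour even when nothing has spread. They are interconnected, have large nuclei and lack CD45, so they readily satisfy his five-cell criterion. Both diet groups could thereby gain false positives that obscure a difference. His unimplanted controls offer no protection because they never encountered the protein.

He should cut at least three well-separated levels and read them blinded, with DAPI. Adjacent CD169 and LYVE-1 stains will distinguish macrophages and lymphatic lining. A tumour cell must be intact, nucleated, filled with reporter and negative for these markers. Candidates beside follicles need confocal z-stacks, and any node positive only within follicles deserves another look. The cutoff should be fixed before rescoring.

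Diet may also alter tumour growth. He should therefore compare mice with similar primary weights, and collect the next cohort by tumour size.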